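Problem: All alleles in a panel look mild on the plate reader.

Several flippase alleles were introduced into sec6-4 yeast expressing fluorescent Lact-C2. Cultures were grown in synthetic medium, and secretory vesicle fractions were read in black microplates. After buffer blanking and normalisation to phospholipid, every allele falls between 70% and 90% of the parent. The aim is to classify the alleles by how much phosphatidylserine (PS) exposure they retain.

Likely cause: Vesicles carry PS-independent fluorescence that buffer wells cannot account for. After growth in synthetic medium, it can make up around two-thirds of the parental signal, squeezing mild and severe defects into a narrow range. Its cause is unknown and its size poorly established, so determine it yourself.

Remedy: Steps 1 and 6 matter most.

1. Include sec6-4 cho1Δ expressing the same probe in every run. It cannot make PS and defines zero. Grow it in the same medium as the panel, giving all cultures about 1 mM ethanolamine. Never reuse a value from another medium.

2. Switch everything to rich medium if possible, to reduce background. Check survival after the temperature shift, because fragile mutants may fare better in synthetic medium.

3. Hold cultures at 37 °C for two hours. Lyse spheroplasts, clear at 13,000g, and pellet at 100,000g. Float the membranes through 15–30% Nycodenz. Include 0.1 M NaCl, which limits nonspecific binding but does not eliminate background.

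4. Read fluorescence and assay phospholipid phosphate in every fraction. Require a phospholipid peak that coincides with Pma1 and is missing from unshifted cells.

5. Work out fluorescence per phospholipid for the peak and adjacent fractions.

6. Score each allele as (allele − cho1Δ) / (parent − cho1Δ). With a two-thirds background, readings of 90% and 70% would mean about 70% and 10% of normal exposure.

7. Score independent preparations separately and report the uncertainty, which this calculation amplifies. Test each allele against both controls. Label those matching cho1Δ as having no detectable exposed PS. If the controls overlap, classify nothing.

Limits: The score relies on unverified assumptions of uniform background and linearity, and changes little when background is small. It applies only to low-density vesicles that form a clean peak. Measure total vesicle PS as well to distinguish poor flipping from poor supply.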